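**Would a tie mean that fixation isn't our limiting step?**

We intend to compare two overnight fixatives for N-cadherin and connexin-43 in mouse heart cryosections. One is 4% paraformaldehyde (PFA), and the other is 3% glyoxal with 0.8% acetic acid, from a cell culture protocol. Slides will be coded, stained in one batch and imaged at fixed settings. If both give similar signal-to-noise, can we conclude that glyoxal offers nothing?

**Best answer**

Batch variation won't undermine this, since everything is stained and imaged alike.

The difficulty is that you are judging a reagent through one formulation, designed for other material. If an accompanying ingredient disagrees with the new specimen, the reagent takes the blame. A tie with the control then looks reassuring even when both perform badly.

In mouse heart, your acetic acid is such an ingredient, though how it acts is unknown. Expect it to reduce N-cadherin signal-to-noise about sixfold. Connexin-43 also seems to suffer, on noisier evidence. Overnight PFA stains both poorly as well, so a tie is likely, and you would abandon a fixative that could have helped considerably.

Remove the acid before judging. Make plain 3% glyoxal from 3.75 mL of 40% stock and 46.25 mL PBS, with no ethanol either. Perfuse with PBS and then fixative, and immerse overnight at 4°C. Keep your acidified version as a separate test, and add a 15-minute PFA control, because overnight PFA is too easy to beat. Divide peak by valley intensity across the discs, and base your decision on how the plain solution performs.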